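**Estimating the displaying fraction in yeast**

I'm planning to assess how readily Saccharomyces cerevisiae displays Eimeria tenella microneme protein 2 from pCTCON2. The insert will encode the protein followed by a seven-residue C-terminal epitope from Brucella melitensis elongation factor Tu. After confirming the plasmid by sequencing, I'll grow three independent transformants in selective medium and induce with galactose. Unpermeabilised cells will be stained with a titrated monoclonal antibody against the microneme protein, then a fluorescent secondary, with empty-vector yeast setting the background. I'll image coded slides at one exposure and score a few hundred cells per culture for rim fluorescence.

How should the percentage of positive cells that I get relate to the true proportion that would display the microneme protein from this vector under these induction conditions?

I want to check whether anything separates a cell that displays the protein from a cell that gets scored. The antibody recognises the microneme protein itself, and intact yeast exclude antibodies, so a rim above the empty-vector background should represent surface protein.

Could the added epitope change the displaying fraction? It would have to disturb folding or secretion enough to push many cells below detection. Seven residues at the C-terminus, away from the Aga2p attachment, are unlikely to do that. This vector routinely carries a longer C-terminal myc tag, and I see no reason to expect this peptide to act as a retention signal or membrane anchor. Even a modest change in copies per cell would mostly alter brightness rather than the number of positive cells.

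I also wonder about missing dim cells by microscopy. Aga2p display commonly gives roughly tens of thousands of copies per cell, which indirect staining detects readily, so I would expect only a small undercount. A distinct negative population is normal, through plasmid loss or failed induction, and those cells really are not displaying.

Assuming the usual Aga1p-expressing host, such as EBY100, I would expect your percentage to be a good estimate of the true displaying proportion under these conditions, perhaps slightly low because of the faintest cells. Scoring 300 cells gives a rough 95% sampling margin of five to six percentage points per culture, and I would not apply any correction for the tag.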